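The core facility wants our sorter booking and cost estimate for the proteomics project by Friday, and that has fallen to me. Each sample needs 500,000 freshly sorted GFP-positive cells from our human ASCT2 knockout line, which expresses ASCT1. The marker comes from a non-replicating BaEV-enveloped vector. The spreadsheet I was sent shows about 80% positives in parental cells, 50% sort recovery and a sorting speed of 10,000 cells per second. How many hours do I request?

I need to pilot the vector on the knockout itself before booking, with parental and receptor-free controls. The 80% depends on ASCT2, and human ASCT1, despite supporting fusion, may admit vector about a thousand times less efficiently. That estimate is rough, so I will use my measured, background-subtracted fraction f in cells to sort = 500,000/(f × 0.5). The parental value implies about two minutes per sample. If f is 0.001, I need a billion cells and roughly 28 hours. In that case, I will budget for a VSV-G vector instead.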